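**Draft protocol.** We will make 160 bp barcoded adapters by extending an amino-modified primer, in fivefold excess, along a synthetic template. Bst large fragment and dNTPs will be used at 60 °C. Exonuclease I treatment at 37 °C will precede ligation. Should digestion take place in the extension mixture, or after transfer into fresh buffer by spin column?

**Comments.** The first option carries live catalyst into a step with another purpose, where it can keep changing the sample. In protein pull-downs, similarly, a shortened bait can decay during binding, possibly because the proteasome still works in the extract.

Here Bst could convert excess primer into short duplexes that compete in ligation. That is only suspected for Bst, but the bypass polymerase Dpo4 does extend primers that pair at 37 °C, and the resulting dimers escape Exonuclease I. Direct addition is dependable there only when primers are already undetectable. Take the second option.

1. Column-purify as soon as extension ends, removing polymerase and dNTPs.
2. Add ThermoPol buffer to 1X and 0.5 µl of Thermolabile Exonuclease I per 100 µl.
3. Incubate at 37 °C for 4 minutes and at 80 °C for 1 minute, then repurify.
4. On the first run, compare a directly digested portion on a native gel. Extra short bands in that lane would implicate Bst.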